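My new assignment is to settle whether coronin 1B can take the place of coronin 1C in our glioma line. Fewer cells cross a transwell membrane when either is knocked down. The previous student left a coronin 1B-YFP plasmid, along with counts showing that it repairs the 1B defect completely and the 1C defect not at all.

Ordinarily I would accept self-rescue as validating the plasmid and call the coronins nonredundant, but YFP might leave 1B fit only for its own job. I need untagged, knockdown-resistant 1B and 1C, with a separate fluorescent marker. I will test them beside the fusion in both knockdowns, include unrescued and control cells, and blot for expression. If untagged 1B replaces 1C, it substitutes at that level. I will claim a difference only if it fails despite adequate expression and self-rescue, while 1C works. Such reversals are little studied, so I must check directly.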